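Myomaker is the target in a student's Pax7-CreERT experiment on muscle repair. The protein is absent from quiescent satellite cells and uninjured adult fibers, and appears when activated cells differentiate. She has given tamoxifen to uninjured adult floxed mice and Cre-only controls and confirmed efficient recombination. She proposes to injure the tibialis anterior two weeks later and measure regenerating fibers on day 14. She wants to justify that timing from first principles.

Fiber size depends on the protein available during repair, so begin with the amount per cell at deletion, P₀. With synthesis stopped, a half-life h leaves P₀ × 2^(−t/h) after time t. Each division roughly halves the remainder, so after n divisions:

P ≈ P₀ × 2^(−t/h) × 2^(−n).

In quiescence, n is near zero. If P₀ is substantial and h is long, waiting achieves little, which is the concern with CaMKII. One must then raise n with a preliminary injury, allow full regeneration, confirm that the protein has disappeared, and score a second injury.

Here the resting cells contain no myomaker, so P₀ is zero and P is zero for any half-life or number of divisions. The gene was removed before it would have been switched on, and recombined cells will reach differentiation unable to make the protein.

Her single injury therefore tests the deletion directly. She should proceed on schedule, treat both genotypes identically, and compare the number and area of regenerating fibers across whole day-14 sections, with the mouse as the unit.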